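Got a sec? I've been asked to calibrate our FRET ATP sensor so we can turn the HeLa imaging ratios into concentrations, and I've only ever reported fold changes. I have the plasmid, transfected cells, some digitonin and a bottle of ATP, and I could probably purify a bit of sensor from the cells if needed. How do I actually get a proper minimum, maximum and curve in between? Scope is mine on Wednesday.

I'd calibrate in permeabilized cells at your experimental temperature and imaging settings. Use potassium-based intracellular buffer at pH 7.2 with EGTA, oligomycin and no glucose. Add about 10 to 20 µM digitonin for a minute or two, then wash.

Zero ATP gives your minimum. Step through 0.5, 1, 2, 4, 7 and 10 mM neutralized MgATP, keeping free magnesium near 1 mM, and go higher if it hasn't plateaued. Fit background-subtracted ratios to a Hill curve. Check the minimum in intact cells using 10 mM 2-deoxyglucose plus 1 µM oligomycin without glucose.

Test a dish before Wednesday, because cytosolic sensor often leaks out through digitonin pores. If so, use alpha-toxin, whose smaller pores retain it, or collect the released sensor, desalt it and titrate droplets on the scope.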